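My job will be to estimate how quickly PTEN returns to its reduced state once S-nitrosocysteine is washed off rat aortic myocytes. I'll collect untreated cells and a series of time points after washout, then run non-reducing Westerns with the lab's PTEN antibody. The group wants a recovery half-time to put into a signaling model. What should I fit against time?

I could fit oxidized/(oxidized + reduced), but that assumes I can see both forms equally. With AB_390810 in these cells, PTEN oxidized by S-nitrosocysteine is poorly detected. The ratio would understate the starting oxidation and could distort the half-time. I don't know whether our antibody shares the problem, so I need to check.

I'll split every lysate, including the untreated one, and blot equal loads with and without DTT side by side. DTT restores reversibly oxidized PTEN to the reduced band, which tells me how much signal each sample ought to contain. I'll normalize to total protein, because summed PTEN could itself climb during recovery.

The DTT lanes should stay at the control level. If they drop, I must look into protein loss, irreversible oxidation or incomplete reduction before fitting anything.

If the summed bands match their DTT partners at every time, I'll use the ratio. If they fall short and DTT restores them, I'll fit 1 − (reduced band at time t/untreated reduced band) from the no-reductant lanes, and give the modelers the half-time of that index, stating that it is not a calibrated oxidized fraction.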